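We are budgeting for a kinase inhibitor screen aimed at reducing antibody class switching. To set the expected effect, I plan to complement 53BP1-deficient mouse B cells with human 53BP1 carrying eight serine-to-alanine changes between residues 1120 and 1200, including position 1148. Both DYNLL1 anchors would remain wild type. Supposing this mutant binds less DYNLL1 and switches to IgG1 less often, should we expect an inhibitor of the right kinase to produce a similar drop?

The usual approach treats the alanine mutant as a preview of complete kinase inhibition, but an inhibitor leaves the serines in place and your mutant does not. Replacing Ser-1148 modestly reduces DYNLL1 binding despite sparing the anchor five residues away, probably by weakening the site directly. Binding does not require phosphate, though basal phosphorylation might contribute. Even a perfect inhibitor could therefore fail to reproduce your defect.

For scale, disabling both anchors leaves about half of normal switching. Do not assume that the milder Ser-1148 change reduces switching on its own.

I would base the forecast on this work:

1. Outline the predicted contact region of each motif, covering its anchor, at least five upstream residues and a short downstream margin.
2. Make each of your substitutions within those regions separately, then in combination.
3. Measure their DYNLL1 binding against the parent and a control with six alanines replacing the two anchors. Include phosphatase-treated and mock-treated portions of each, and establish that dephosphorylation is complete.
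4. Examine the treated pairs. Any remaining shortfall in the mutant depends on the residue itself, and you should not expect an inhibitor to copy it. If the parent falls to the mutant's level while the mutant stays put, phosphate at that site probably supports binding.
5. If a flanking change costs binding, first try a multi-site version with both contact regions preserved. Confirm normal binding before measuring switching. This version tells you nothing about the serines it keeps.
6. Keep the oligomerization domain intact throughout, because disabling it abolishes switching by itself.

Fund the screen if phosphatase reproduces the binding loss, or if the normally binding version still switches poorly and gives you other sites to follow. If neither happens, drop the eight-site mutant as your benchmark and hold the purchase.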